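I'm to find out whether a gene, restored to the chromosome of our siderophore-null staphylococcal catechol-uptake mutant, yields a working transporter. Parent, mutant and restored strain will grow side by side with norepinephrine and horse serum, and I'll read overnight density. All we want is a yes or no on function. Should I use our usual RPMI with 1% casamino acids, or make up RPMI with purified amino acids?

Losing the gene overnight would be the usual fear, but it sits in the chromosome and not on a plasmid.

What catches my eye is that I'm adding a factor to a mixture of uncertain composition. If the mixture holds an equivalent, part of the response belongs to something I never added. Casamino acids can indeed contain catechol-like iron carriers, which let a parent grow without added ligand while its uptake mutant fails.

That would mislead me if I were measuring what norepinephrine contributes. But those carriers use the very transporter I'm testing. Growth on either source reports that it works, and the mutant shows what happens without it.

So I'll use the usual casamino acid medium, inoculate all three strains at equal density, and compare them. If the restored strain grows like the parent while the mutant lags, the answer is yes.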